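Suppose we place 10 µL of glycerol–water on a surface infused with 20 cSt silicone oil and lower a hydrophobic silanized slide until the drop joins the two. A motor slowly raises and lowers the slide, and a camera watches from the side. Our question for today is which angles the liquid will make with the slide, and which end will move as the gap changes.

Measure the slide's angles in that very bridge, with the oil present. In each frame, take four numbers: the angle and contact radius at the top, and the same pair at the bottom. Plot each against gap, keeping stretching and compression apart.

Why not use the dry slide's angles? Because oil travels up the bridge and reaches the glass. Now you may expect the glass to turn slippery, but it doesn't. Its angle covers a wider range than between oil-free plates, changing steadily with gap, with no advancing or receding plateau. Its contact line barely moves. Meanwhile, the infused end does most of the sliding at an almost constant angle. Both shortcuts, dry glass and lubricated glass, underestimate the range.

An oil ridge might pin the edge, or an oil cloak might lower the surface tension, or both. Our four curves capture the unequal response either way, although their predictions haven't been compared with those from dry angles. So describe the slide by its measured curve, and give the infused end its own.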